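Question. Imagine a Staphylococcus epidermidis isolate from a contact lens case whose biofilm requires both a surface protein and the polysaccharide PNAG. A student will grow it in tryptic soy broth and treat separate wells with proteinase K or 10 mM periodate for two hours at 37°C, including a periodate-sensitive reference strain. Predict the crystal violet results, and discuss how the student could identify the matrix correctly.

Model answer. The two treatments are read alike but act differently, since one cuts its target and the other chemically modifies it. Cutting an essential polymer should loosen a structure. Modifying it may or may not, so such a comparison can favour whichever component gets cut.

Here proteinase K should remove the biofilm, and periodate should remove the reference. The isolate's response to periodate cannot be deduced. Some laboratories find S. epidermidis uniformly sensitive, while others find PNAG-dependent biofilms that remain, probably because ring opening spares the backbone. If this one remains, the student will see a convincing but false picture of a matrix that needs only protein.

Staying attached in periodate does not mean that a biofilm can do without PNAG, and the reference vouches only for itself. The student should add wells given the PNAG-cleaving enzyme dispersin B, at 20 µg/ml for 30 minutes at 30°C, with a matched buffer control, and verify production by anti-PNAG blot. Comparison with the periodate wells will check whether resistance occurs under these conditions. Both enzymes should remove more than replicate variation can explain, identifying a mixed matrix regardless of the periodate result.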